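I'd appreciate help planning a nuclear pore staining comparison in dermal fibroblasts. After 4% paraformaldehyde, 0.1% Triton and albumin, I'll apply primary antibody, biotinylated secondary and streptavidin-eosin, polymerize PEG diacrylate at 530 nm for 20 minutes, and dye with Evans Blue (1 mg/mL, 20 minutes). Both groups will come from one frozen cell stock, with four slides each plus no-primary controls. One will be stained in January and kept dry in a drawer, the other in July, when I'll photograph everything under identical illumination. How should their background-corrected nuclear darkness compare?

The darkness comes from Evans Blue held in a crosslinked PEG film, which forms where antibody-bound eosin initiates polymerization. Once that film exists, the signal no longer depends on the antibodies or eosin remaining active. The comparison therefore turns mainly on whether the dye stays intact and in place for six months.

The dye is not covalently attached, so it could fade or migrate. To matter, the loss would have to exceed ordinary slide-to-slide variation, perhaps roughly 10 to 20%. Evans Blue is a nonvolatile, fairly stable azo dye, and a drawer excludes the light that would drive fading. Migration requires a mobile phase, and a large, multiply sulfonated molecule has very little mobility in a dry film. Storage in aqueous mountant could leach it, but ordinary dry storage is unlikely to produce a loss of that size.

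A second possibility is that dry and freshly wet specimens look different, because drying collapses the film and changes scattering. Collapse leaves about the same amount of dye over each nucleus, so the effect on absorption should be small. Letting the July slides dry before photography removes the difference, and the no-primary controls show any remaining unstained contrast.

The January and July slides should show about the same background-corrected nuclear darkness, with the stain still localised to nuclei and both groups clearly darker than their no-primary controls. Both sets should be photographed in the same dry state, with the lamp intensity and monomer recipe matched between staining sessions. A small difference would more plausibly reflect variation between the two polymerization runs than deterioration in the drawer.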